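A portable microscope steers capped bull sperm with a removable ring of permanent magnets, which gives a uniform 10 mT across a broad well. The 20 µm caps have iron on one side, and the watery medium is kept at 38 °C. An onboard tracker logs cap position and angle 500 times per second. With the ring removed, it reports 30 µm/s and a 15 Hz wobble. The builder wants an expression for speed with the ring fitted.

Carrying over 30 µm/s would probably miss about two fifths of the guided speed.

Each beat rocks the cap once and advances it a distance d. The angle's spectral peak, after subtracting a moving average, therefore gives beat frequency f. Positions smoothed over 0.1 seconds give speed v = fd. Here d = 30/15 = 2 µm.

Dividing the guided case by the unguided one gives

v_on/v_off = (f_on/f_off) × (d_on/d_off).

The first ratio stays near one. The second would too if the stroke were fixed, since suppressing yaw then adds only a few percent. But a flagellum responds to restraint of the head, probably by changing waveform, and this ratio is roughly 1.6. The cap feels the same torque whether magnets or coils supply the field. Thus

v_on ≈ 15 × (1.6 × 2) = 48 µm/s.

The factor is empirical and thinly supported. Check it by fitting and removing the ring while tracking one cell, and confirm that empty caps do not drift. For travel times, use progress along the intended direction.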